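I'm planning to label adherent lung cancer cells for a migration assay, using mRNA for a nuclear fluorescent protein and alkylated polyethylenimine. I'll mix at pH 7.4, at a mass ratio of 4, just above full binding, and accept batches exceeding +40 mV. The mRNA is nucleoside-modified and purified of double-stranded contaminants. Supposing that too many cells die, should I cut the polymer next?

An innate response to the RNA would be the common guess, but your modification and purification make it unlikely. Notice instead how little carrier you have beyond what loading requires. Particles can be fully loaded and still stick together, and the resulting lumps probably sediment onto cells and overdose them. In your wells that would mean brilliant nuclei in a dying monolayer, and cutting the polymer could sacrifice binding without curing anything.

Lipid-modified polycations can aggregate at low ratios despite excellent encapsulation and the charge you specify, becoming more toxic and more strongly transfecting than at much higher ratios. So measure diameter first, after your usual incubation. If it is near a micron, repeat ratio 4 at about pH 5.4, with buffer-only and polymer-only controls. Shrinkage with restored viability would implicate aggregation. For the assay itself, try ratios 8 and 16 at the same RNA dose, since acidic mixing can cost expression, and keep one that is dispersed, tolerated and bright enough to track.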